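It is easy to misread a poor yield of Hedgehog protein from engineered fly cells as proof that the protein clings to membranes. Some of it is simply unfinished. Its processing consumes cholesterol, which these cells must get from their medium, and heavy production can outrun the supply.

The point is general: provisions that suffice in ordinary times may fail under strain, and the failure looks like a property of whatever is being studied.

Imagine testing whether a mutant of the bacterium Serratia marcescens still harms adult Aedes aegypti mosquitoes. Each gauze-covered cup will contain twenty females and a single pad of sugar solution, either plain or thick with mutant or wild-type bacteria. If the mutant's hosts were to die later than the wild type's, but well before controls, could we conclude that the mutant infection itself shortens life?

These insects, too, face a new burden on a fixed supply, so deprivation could be mistaken for damage. The pad is their culture medium, and clean water is the counterpart of cholesterol, although here the mechanism is untested. The mutant could be blamed for deaths that a drink would prevent, and the controls, whose sugar is also clean water, would reveal nothing.

Such a result would show harm only under water restriction. Evidence is slim, but separate water can add some twelve days to median survival with an attenuated mutant, enough to match controls, and only about three with the wild type. Give all three groups a separate pad of sterile water throughout, alongside matched cups without one, and confirm gut infection in both. Only if the excess deaths persist with water does thirst alone become an unlikely explanation.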